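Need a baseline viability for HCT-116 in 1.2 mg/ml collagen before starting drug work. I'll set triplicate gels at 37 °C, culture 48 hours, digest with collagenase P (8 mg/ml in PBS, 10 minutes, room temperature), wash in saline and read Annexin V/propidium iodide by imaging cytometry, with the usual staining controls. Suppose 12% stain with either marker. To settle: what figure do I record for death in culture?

The reading includes both death in the gel and any injury during release, so the collagenase deserves consideration. At 8 mg/ml it is concentrated, and collagenase P contains other proteases that could injure membranes. However, exposure lasts only ten minutes at room temperature, where activity is roughly a half to a third of that at 37 °C. The total exposure is therefore comparable to, or below, a routine digestion at 1 mg/ml for 30 to 60 minutes warm. HCT-116 cells tolerate routine trypsinisation well, and ten minutes leaves little time for new apoptosis to develop. To change the interpretation, release would have to damage perhaps 5% or more of the cells, whereas a point or two is a more plausible rough estimate.

Annexin V also needs calcium, which saline lacks. This does no harm provided staining and reading take place in the usual calcium-containing binding buffer, and the positive control would reveal a failure.

Record about 12% dead or dying at 48 hours, or 88% viable, with the spread across the three gels. Describe it as Annexin V and/or propidium iodide positive after collagenase release, subtract nothing for digestion, and use the same harvest for the drug experiments.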